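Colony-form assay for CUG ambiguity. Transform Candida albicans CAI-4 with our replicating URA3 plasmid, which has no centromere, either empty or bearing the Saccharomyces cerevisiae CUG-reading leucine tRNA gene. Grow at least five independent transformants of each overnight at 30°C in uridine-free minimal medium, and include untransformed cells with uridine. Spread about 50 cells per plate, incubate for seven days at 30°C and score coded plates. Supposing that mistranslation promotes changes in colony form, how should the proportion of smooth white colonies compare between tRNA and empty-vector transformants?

I start from the fact that Candida albicans reads CUG mostly as serine. The added tRNA should compete for those codons and increase leucine insertion across many proteins, while the empty-vector cells keep their usual low level.

Could plasmid integration change colony form instead? Replicating plasmids can integrate in this organism, but both groups carry the same backbone, and an insertion would usually damage only one copy of a gene in a diploid. To produce a false difference, insertions would have to affect morphology repeatedly across independent transformants, and preferentially with the tRNA construct. That is unlikely across five or more of each, although it could explain one odd clone.

I also wonder about plasmid loss, since there is no centromere and a burdensome tRNA would favour cells that shed it. The uridine-free overnight culture maintains selection, and using uridine-free plates for both transformant groups will ensure that growing colonies retain URA3. Variable copy number should then affect the size of the difference more than its direction. Because uracil status can itself influence morphology, I would use the empty vector as the main comparator and treat untransformed cells as a secondary reference.

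On the stated supposition, I expect a lower proportion of smooth white colonies among the tRNA transformants, with more wrinkled, sectored or otherwise altered colonies. Empty-vector colonies should remain mostly smooth and white at 30°C, with some spontaneous variants after seven days.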